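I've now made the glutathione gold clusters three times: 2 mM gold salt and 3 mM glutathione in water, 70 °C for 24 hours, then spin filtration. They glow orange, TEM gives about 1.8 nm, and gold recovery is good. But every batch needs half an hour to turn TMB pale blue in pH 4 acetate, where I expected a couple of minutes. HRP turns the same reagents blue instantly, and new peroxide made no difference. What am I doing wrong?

My best bet is synthesis pH. Orange emission and 1.8 nm cores are what that recipe should give, but it runs at about pH 2, which makes weak peroxidase mimics. Clusters grown in base are similar in size but can be many times faster, possibly because the gold's oxidation state or ligand bonding differs.

Before heating, add NaOH to about pH 10 (roughly 14 µL of 1 M per mL of reaction), then heat and wash as before. Keep the TMB assay acidic, and judge the batch by rate rather than glow. Check the assay too:

- Too little peroxide is common. HRP works with a few millimolar or less, whereas gold clusters often need hundreds of millimolar or more, so a new bottle at the same dilution wouldn't help. Try 0.01, 0.1, 0.5, 1 and 2 M with about 0.8 mM TMB. For reference, 30% stock is about 9.8 M.

- Too little catalyst comes next. Try 10, 50 and 200 µM in gold atoms, remembering that each cluster contains dozens of atoms or more. Warming to 37 °C should also help.

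- Leftover glutathione may be reducing the blue product as it forms, which typically gives a lag before color appears. Add your clusters to TMB already turned blue with a trace of HRP. If it fades more than with the same volume of buffer, give them four or five more tenfold washes on a 3 kDa filter.

You can settle this on one plate by crossing the peroxide and gold series for old and new batches and reading 652 nm every 30 seconds for ten minutes. Include a cluster-free blank at each peroxide level, since strong peroxide slowly colors TMB by itself, and check that the final pH stays near 4. Add peroxide last and compare initial slopes, because it can degrade the clusters over time.

If the old clusters give good color within minutes, adopt those conditions and keep all three batches. If even well-washed pH 10 clusters remain slow in molar peroxide, recheck the synthesis pH and try several NaOH doses. Lowering glutathione toward 2 mM may expose more gold, at the cost of larger, dimmer particles. Otherwise, try BSA-capped clusters if overall size is unimportant, or platinum-containing particles if speed matters most.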